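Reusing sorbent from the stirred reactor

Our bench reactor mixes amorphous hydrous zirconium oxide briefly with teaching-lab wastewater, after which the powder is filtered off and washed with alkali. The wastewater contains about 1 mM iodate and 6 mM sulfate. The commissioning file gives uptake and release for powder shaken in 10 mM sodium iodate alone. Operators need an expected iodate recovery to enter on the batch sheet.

The commissioning solution was ten times stronger than the wastewater and lacked sulfate. Such loading leaves alkali-resistant iodate that largely disappears with dilute, sulfate-bearing feed, possibly because sulfate blocks irreversible binding. Expect less uptake and almost full release. That expectation comes from columns, so verify it in the reactor.

1. Stir fresh powder with actual wastewater at the working pH and contact time, because loading conditions determine the residue. Neither the commissioning percentage nor its residue per gram transfers.
2. Calculate bound iodate as (C₀ − C)V, from the initial and final concentrations and the liquid volume. This is the amount available for recovery.
3. Filter and rinse briefly, so that trapped liquid is not counted.
4. Extract with portions of 0.1 M NaOH until release is negligible, since one portion may be insufficient. Divide total release by bound iodate.
5. Check any shortfall by measuring iodine on the powder, because handling losses can resemble retention.
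6. Rinse, then wash with 0.1 M HCl until the washings match its pH, to restore uptake.
7. Repeat for several cycles. Record the first separately, as its recovery can be lower.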